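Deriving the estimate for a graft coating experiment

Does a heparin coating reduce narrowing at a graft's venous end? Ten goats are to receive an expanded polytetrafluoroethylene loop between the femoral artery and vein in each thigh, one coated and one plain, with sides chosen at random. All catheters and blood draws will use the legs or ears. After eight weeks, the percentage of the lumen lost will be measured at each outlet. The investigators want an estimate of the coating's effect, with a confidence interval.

Two measurements will come from every goat, so begin by asking whether carrying two shunts endangers the animal that supplies them. It does in goats with carotid-to-jugular grafts on both sides, where some develop narrowing of both jugulars and brain swelling in about four weeks or less and must be euthanized. Laboratories have had differing results with that layout, and its users should check their own herds.

The swelling probably reflects impaired drainage from the head, although rerouted arterial blood could be responsible. Both explanations involve shunts on the neck vessels. These loops are in the thighs, and the carotids and jugulars are untouched, so under either explanation the ordinary paired analysis applies.

1. Write the plain graft's narrowing as m + g + e1. Here m is the average for plain grafts, g is that goat's own tendency to narrow, and e1 is variation particular to the site.
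2. Write the coated graft's narrowing as m + c + g + e2, where c is the coating's effect. Random assignment keeps any left-right difference from systematically favoring the coating.
3. Subtract plain from coated to obtain d = c + e2 − e1. The goat's own tendency cancels, which is the benefit of pairing.
4. Average the ten differences. The site terms have an expected difference of zero, so this mean estimates c. A negative value favors the coating.
5. Calculate the standard deviation s of the differences. The standard error of their mean is s/√10.
6. For roughly normal differences, form the 95% interval as the mean ± 2.262 × s/√10, using the t value for nine degrees of freedom.

With one loop per goat, g would remain in the comparison, and twenty goats would be needed to supply twenty outlets. Implant both loops in each of the ten goats and report the paired estimate.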